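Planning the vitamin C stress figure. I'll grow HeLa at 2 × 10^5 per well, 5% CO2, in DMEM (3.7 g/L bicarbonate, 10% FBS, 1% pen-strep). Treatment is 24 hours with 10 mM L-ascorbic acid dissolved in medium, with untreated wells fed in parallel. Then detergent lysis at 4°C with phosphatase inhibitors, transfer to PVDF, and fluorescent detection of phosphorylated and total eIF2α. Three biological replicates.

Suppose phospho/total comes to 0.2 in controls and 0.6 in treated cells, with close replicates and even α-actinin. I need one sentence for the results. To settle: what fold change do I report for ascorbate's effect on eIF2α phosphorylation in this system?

Let's imagine that our sentence proves wrong despite tight replicates and even α-actinin. Working backwards, the step those checks can't see is making the treatment medium. We added a free acid, so could we be measuring acid stress? Our 3.7 g/L bicarbonate is 44 mM, and 10 mM ascorbic acid consumes about 10 mM of it. Once the extra CO2 escapes and the medium equilibrates at 5%, the pH falls by log(44/34), about 0.1 unit, from roughly 7.6 to 7.5. Fresh medium will dip further, but briefly. We would need substantial, sustained acidosis to explain a tripling at 24 hours, and this buffer prevents that.

Next, ascorbate oxidises in medium and generates hydrogen peroxide. At 10 mM this could well drive much of the response, and it can kill cells, depending on density and pyruvate content. However, that is how high-dose ascorbate ordinarily acts in culture, so it belongs to the treatment effect we are reporting. We would need a catalase arm to argue for a peroxide-independent action, but our sentence makes no such claim.

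So we divide 0.6 by 0.2 and report a threefold increase: "Treatment of HeLa cells with 10 mM L-ascorbic acid for 24 h in DMEM with 10% FBS increased the ratio of phosphorylated to total eIF2α threefold relative to untreated controls (0.6 versus 0.2; three biological replicates)."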